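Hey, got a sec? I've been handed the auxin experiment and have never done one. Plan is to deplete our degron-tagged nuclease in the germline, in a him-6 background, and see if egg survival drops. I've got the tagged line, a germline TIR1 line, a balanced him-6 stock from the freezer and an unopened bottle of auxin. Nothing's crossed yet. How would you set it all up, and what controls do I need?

I'd build the strain, pilot the depletion while the crosses run, then compare hatching with and without auxin. Allow about six weeks.

1. Check where everything maps. him-6 is on IV, as is the common germline TIR1 insertion ieSi38, so that pair needs a recombinant. A TIR1 on another chromosome is easier.

2. Cross the tag to TIR1 and make both homozygous, then bring in him-6, following all three by PCR. Cross out the balancer and keep him-6 homozygous, since it's fertile enough. If your stock uses nT1, deriving test animals from it may exaggerate lethality in nuclease and him-6 combinations, even though they no longer carry it. Freeze the finished strains promptly, because him-6 destabilises the genome.

3. Check the bottle. For IAA, make a 400 mM stock in ethanol and add it to hand-hot NGM at 1 mM, with 0.25% ethanol in control plates. K-NAA dissolves in water instead. Store plates dark at 4°C for up to a month, and seed with concentrated OP50 because auxin slows lawn growth.

4. Confirm depletion in dissected gonads by fluorescence or staining for the tag. Try 4 mM if protein remains.

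5. Run wild type, tag plus TIR1, him-6 plus TIR1, and the full strain, each on auxin and solvent. These separate auxin toxicity, depletion alone and him-6 alone from the interaction. Add tag plus him-6 without TIR1 once, to tell a faulty tag from leaky degradation.

6. Put L4s on their test plates at 20°C for 24 hours. Then single ten per condition onto matching plates and transfer daily for three days. Count eggs at each transfer and unhatched eggs 24 hours later. Repeat on three occasions.

Expect him-6 alone to lose roughly half its embryos, so look for survival below the product of the two single effects. If depletion gives 80% and him-6 gives 50%, no interaction predicts 40%.

Score each day separately, since the earliest eggs may have passed the critical meiotic stage before depletion. If nothing changes, start auxin at L1 before trusting the negative, as a little residual nuclease may be enough.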